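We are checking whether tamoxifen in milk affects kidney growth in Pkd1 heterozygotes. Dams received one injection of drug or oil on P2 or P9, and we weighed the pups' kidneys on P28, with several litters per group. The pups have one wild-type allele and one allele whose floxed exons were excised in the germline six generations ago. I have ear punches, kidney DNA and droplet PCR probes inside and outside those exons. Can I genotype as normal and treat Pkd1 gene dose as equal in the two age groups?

Yes, routine genotyping is enough here.

Injection age matters to gene dose when tamoxifen has to activate CreERT2 and remove a floxed segment in the pup. Measured kidney deletion can then drop to about 1% after the first week, and excised circles can make copy counts understate it. Such experiments need a target-locus measurement and a calibrated junction assay for each induction day.

Your pups inherited an allele that was already deleted. Every cell has carried it since conception, there is no floxed copy left to recombine, and no circle remains from an excision six generations back. The day of injection cannot change the deleted fraction, so proceed as you planned.

1. Genotype the ear punches with your usual PCR for the wild-type and deleted alleles. Include a known heterozygote, a wild-type sample and a water blank.

2. Resolve any doubtful calls by duplex droplet PCR, using about 100 ng of DNA per 25 µL. Divide the inside concentration by the outside concentration, then divide that ratio by its wild-type value.

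3. Call samples near 0.5 heterozygous and those near 1.0 wild type. This gap is far wider than normal assay scatter, so one good well will generally do. Repeat intermediate results from a fresh extraction.

4. Assign all confirmed heterozygotes one functional Pkd1 copy, whichever day their mother was injected.

5. Compare kidney weights between drug and oil groups at each injection age, taking body weight into account. Because the dam received the treatment, use litter means or a model with litter as a random effect.

6. Test the interaction between treatment and age to see whether the drug's effect differs between P2 and P9, and report its confidence interval.

Any difference you find can be interpreted without a correction for deletion efficiency.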